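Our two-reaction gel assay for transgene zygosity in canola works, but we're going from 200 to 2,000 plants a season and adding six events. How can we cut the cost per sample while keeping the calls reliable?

I'd move to a single-well endpoint fluorescence assay, such as KASP, with plate-based DNA extraction. At 2,000 plants, most of the saving comes from dropping gels, individual tubes and manual scoring.

For each event, use one primer specific to the insert junction, one for the empty site and a common flanking primer. Make the empty-site reaction subgenome-specific, because amplification from canola's other subgenome makes homozygotes look hemizygous. Run about 5 µl in 384-well plates, or 10 µl in 96-well plates, with roughly 10 to 20 ng of DNA, and read them on a qPCR machine. Design all events for the same cycling programme.

Collect equal-sized young leaf punches straight into 96-well racks that mirror your trays, since sample mix-ups become a major error at this scale. Try a quick alkaline extraction diluted five to twentyfold, and move to an SDS and isopropanol plate prep if the clusters are loose.

Validate each assay against gel calls on 50 to 90 segregating plants, using the extraction you'll use routinely. For each new event, check that about a third of the carriers in a selfed family score as homozygous, since primers that look specific on wild-type DNA can amplify the other subgenome once both target alleles are interrupted. If homozygotes are missing, sequence the empty-site gel product from a dozen carriers, and redesign if any is off target. Put all three genotypes and two blanks on every plate for each event. Repeat ambiguous calls, check about 5% by gel in the first season, and resample any plant chosen as a parent. If you lack a hemizygous control, mix homozygous and wild-type DNA equally.

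Endpoint TaqMan costs more but is worth trying for events that cluster poorly. Where the flanks are unknown or repetitive, use dosage qPCR, or digital PCR for a few important plants. One assay for a shared construct element can cover several events, though it can't distinguish them in stacks. If you have no fluorescence reader, get a genotyping service quote before buying one, or combine your reactions into a three-primer PCR to halve the reactions and lanes.

If the events carry herbicide tolerance and you don't need null controls, spray before sampling. That removes a quarter of each selfed, segregating family before you pay for extraction.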